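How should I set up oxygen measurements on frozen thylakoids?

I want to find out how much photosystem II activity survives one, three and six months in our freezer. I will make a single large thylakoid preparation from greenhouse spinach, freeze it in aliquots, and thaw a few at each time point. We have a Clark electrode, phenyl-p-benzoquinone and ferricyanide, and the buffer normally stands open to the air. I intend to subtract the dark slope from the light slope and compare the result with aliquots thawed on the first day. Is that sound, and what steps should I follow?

Measure every aliquot under the same conditions in your ordinary air-saturated buffer, with both acceptors present. Consistency matters most when the measurements are months apart, and your planned calculation is sound.

There is a situation in which it fails. Freeze-thawed conifer thylakoids can consume oxygen in the light even with acceptors, so their traces can sag or go negative while photosystem II is still working. People comparing pine across seasons therefore purge all their samples with nitrogen. You are using greenhouse spinach, and air-saturated buffer is adequate for spinach thylakoids.

Here is a suitable routine.

1. Calibrate the electrode on each measuring day at the assay temperature, and keep that temperature the same throughout the project.
2. Thaw the aliquots in the same way each time, keep them on ice in dim light, and measure their chlorophyll.
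3. Fill the chamber with air-saturated buffer containing freshly prepared acceptors. Concentrations of 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide are a reasonable starting point.
4. Add a fixed amount of chlorophyll, seal the chamber without trapping bubbles, and stir at a constant speed.
5. Record the dark slope until it is steady, then illuminate for about a minute at the same intensity in every run.
6. Fit the early linear part of the light trace and subtract the dark slope. Multiply by the chamber volume and divide by the amount of chlorophyll to obtain a rate, usually given in µmol O₂ per mg chlorophyll per hour.
7. Repeat with a few separately thawed aliquots, and divide their mean by the first-day mean.

Your reference has itself been frozen once, so the ratio describes the effect of storage time and leaves out the loss from the initial freezing. Go ahead in air, and read a reproducible fall in that ratio as activity lost during storage.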